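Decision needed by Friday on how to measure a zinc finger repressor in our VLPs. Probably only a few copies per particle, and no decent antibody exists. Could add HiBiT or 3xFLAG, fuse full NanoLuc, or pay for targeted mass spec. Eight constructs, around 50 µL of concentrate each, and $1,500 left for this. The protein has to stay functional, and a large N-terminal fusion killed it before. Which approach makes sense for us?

I'd put HiBiT on the C-terminus with a short, flexible linker. It is sensitive enough for a few copies per particle from a microlitre or two of concentrate, background permitting, and at 11 amino acids it is much less likely to disrupt function than your earlier fusion. The lytic kit and control protein should cost several hundred dollars, leaving money for cloning. Tagging does mean making new preps of all eight constructs.

Start with one or two, comparing tagged and untagged versions in your repression assay across several doses, since a saturating dose can hide lost activity. If the C-terminus is fused to Gag or the tag hurts function, try the linker between the zinc finger array and the repressor domain. Either way, make sure the tag stays with the repressor after any protease cleavage.

For the assay, dilute 2 µL of concentrate 1:100 in PBS with 0.1% BSA, then make two further fivefold dilutions. Mix 50 µL with 50 µL of lytic reagent in a white plate, shake, and read after 10 minutes. Run duplicates alongside buffer and standards in the same diluent, plus three independent untagged preps concentrated the same way. Untagged MMLV/VSV-G particles can give lytic signal that buffer and medium blanks miss, enough to pass for scarce cargo. Other particles may differ, so check yours before tagging all eight. Subtract buffer, then the untagged signal scaled to equal particle input by capsid ELISA. If the remainder exceeds three standard deviations of the untagged preps, convert it and divide by particle count for approximate copies per particle. Otherwise, report it as undetected above particle background.

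Include a prep made without Gag, because at such low loading, free protein and vesicles could account for much of the signal. Protease protection with and without detergent will show how much is enclosed, provided you inactivate the protease before adding reagent. Treat untagged particles alongside, since their background could also look protected.

Targeted mass spec is the better choice if you must measure the existing untagged preps, no tag position works or the signal barely clears background, but get a quote first, as method development and labelled peptides could use your whole budget. 3xFLAG suits pulldowns and imaging, but a Western would be less quantitative and consume more sample. I'd skip full NanoLuc, since it adds 19 kDa for sensitivity you are unlikely to need.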